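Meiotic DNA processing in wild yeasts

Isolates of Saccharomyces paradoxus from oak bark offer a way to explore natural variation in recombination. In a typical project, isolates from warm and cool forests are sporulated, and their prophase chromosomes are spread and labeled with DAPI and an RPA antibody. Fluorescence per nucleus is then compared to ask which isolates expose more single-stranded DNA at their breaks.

Inspect where the fluorescence lies before adding it up. In S. cerevisiae, large RPA clumps occupy DAPI-poor regions, become commoner with reduced Red1, and occur even without resection. Totals can therefore mislead. Whether wild relatives behave similarly needs checking, so examine each isolate alongside a control verified to make unresected breaks, such as a rad50S derivative.

If clumps appear, count them separately and measure background-subtracted signal on the chromatin outside them, which should approach baseline in the control. Otherwise, masking is unnecessary. In either case, test tract lengths with a hotspot Southern blot.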